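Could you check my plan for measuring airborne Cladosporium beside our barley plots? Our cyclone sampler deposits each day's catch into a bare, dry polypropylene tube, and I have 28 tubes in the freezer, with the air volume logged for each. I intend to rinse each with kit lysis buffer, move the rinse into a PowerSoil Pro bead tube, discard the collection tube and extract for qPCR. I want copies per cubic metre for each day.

Your plan suits these samples. Discarding the collector is a worry when spores are stuck to adhesive film. Soaking that film in acetone or ethanol and extracting the evaporated residue can lose the whole qPCR signal, so the film itself has to be bead-beaten. Your catch is in bare tubes and goes straight into lysis buffer. There is no glue to hold spores or dissolve into the extract, and no solvent residue to recover, so go ahead as usual.

1. Spin each tube briefly before opening it, so that loose dust settles.
2. Add 800 µL of lysis buffer, vortex well and pipette over the walls.
3. Transfer the entire suspension to the bead tube. Take most care here, because the particles contain the DNA and any sediment left behind is lost sample.
4. Bead-beat and purify according to the kit instructions, eluting every sample in the same volume.
5. Carry an unused collection tube and a reagent blank through the same steps.
6. Run the extracts with standards, and test a few at a tenfold dilution to check for inhibition. Expect a delay of about 3.3 cycles with an efficient assay. A much smaller delay suggests inhibitors.
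7. Fit Cq = m × log10(copies) + b to the standards, and check the efficiency with E = 10^(−1/m) − 1.
8. Calculate total copies as 10^((Cq − b)/m) × elution volume / template volume, then divide by that day's air volume in cubic metres.

Report the results as target copies per cubic metre, and record days without amplification as below detection. The rinsed collection tubes can be thrown away as you planned.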